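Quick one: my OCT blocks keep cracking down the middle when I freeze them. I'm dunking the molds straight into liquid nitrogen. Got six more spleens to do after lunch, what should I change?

Stop dunking them in liquid nitrogen. The outside hardens first, then the core expands and splits it. Use isopentane and dry ice instead.

1. In a fume hood, chill isopentane in a metal beaker on dry ice for 10 to 15 minutes.
2. Blot each spleen and cover it with just a few millimeters of OCT in a small mold, avoiding bubbles.
3. Hold the mold's base in the isopentane without submerging it, until the OCT turns white, usually in a minute or two.
4. Let the isopentane evaporate on dry ice, wrap in foil and store at −80 °C.

Without isopentane, set the molds on a metal block precooled on dry ice, or float them on a foil boat on the nitrogen. Try an OCT-only block first. Your cracked blocks can often be patched with fresh OCT.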